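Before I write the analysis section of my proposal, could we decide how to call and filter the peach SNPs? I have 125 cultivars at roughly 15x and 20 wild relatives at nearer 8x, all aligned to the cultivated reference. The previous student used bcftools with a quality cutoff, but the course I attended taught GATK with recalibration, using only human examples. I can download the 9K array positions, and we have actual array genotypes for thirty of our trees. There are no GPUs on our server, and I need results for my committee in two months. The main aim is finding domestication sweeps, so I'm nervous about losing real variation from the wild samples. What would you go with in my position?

I'd stay with bcftools, calling all 145 trees jointly and improving the filtering. It's fast on CPUs and easily outputs the invariant sites that diversity estimates need. The 9K array is a thin, cultivar-biased training set for GATK recalibration, which could penalise the wild variation you want.

1. Mark duplicates, then compare mapping rates and coverage between groups. Reference bias can reduce apparent wild diversity with any caller.
2. Run bcftools mpileup by chromosome with -q 20 -Q 20 -a AD,DP,SP, then call -m -f GQ. Omit -v to keep invariant sites, and use -G to group cultivars and each wild species separately, so cultivar frequencies don't sway wild genotypes.
3. Mask repeats and sites above twice the median depth. Remove SNPs with QUAL below 30, MQ below 30, strong strand bias or an indel within 5 bp. Don't apply the QUAL cutoff to invariant sites.
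4. Set genotypes with fewer than four reads to missing, and require about 80% called within each group. An overall threshold could pass sites missing from every wild tree. Skip allele frequency and Hardy-Weinberg filters, which distort sweep signals.
5. Tune against your thirty genotyped trees, after matching assembly and strand, aiming for about 98% concordance or better. Downsample them to 8x to estimate how many heterozygotes the lower depth costs you.
6. Check structure by PCA, then calculate diversity ratios and Fst with pixy in roughly 50 kb windows, with XP-CLR as supporting evidence. Analyse wild species separately, and check top windows for coverage dropouts.

GATK joint calling with hard filters is the better choice if indels matter or you'll keep adding samples. Should you try recalibration, first drop array markers with QD < 2, FS > 60, MQ < 40 or SOR > 3 in your own calls from both training and truth. Verified markers can still sequence badly, and keeping them can pull the cutoff low enough to admit artefacts.

If downsampling shows substantial heterozygote loss, confirm the sweeps in ANGSD, which works from genotype likelihoods.

Pilot one chromosome this week, then allow two weeks for calling, two for validation and two for scans. That leaves a little slack before your committee meets.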